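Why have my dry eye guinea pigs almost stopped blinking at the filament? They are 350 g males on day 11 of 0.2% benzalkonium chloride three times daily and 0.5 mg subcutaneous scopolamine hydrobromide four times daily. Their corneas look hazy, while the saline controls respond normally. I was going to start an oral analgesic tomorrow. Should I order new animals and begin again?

Don't restart yet. Numbness is expected at this stage, probably from acute injury, and typically turns into hypersensitivity by day 21 on unchanged dosing. Starting tomorrow would confound your drug with that reversal. Have your veterinarian examine the eyes now, and continue induction within your humane endpoints. Take the baseline on day 21, randomizing once swelling and ulcers have largely resolved, dryness persists and sensitivity exceeds controls. The timing evidence is thin, so reassess welfare and retest later if those conditions are unmet. Give your analgesic on days 22–35, continuing both inducing agents.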